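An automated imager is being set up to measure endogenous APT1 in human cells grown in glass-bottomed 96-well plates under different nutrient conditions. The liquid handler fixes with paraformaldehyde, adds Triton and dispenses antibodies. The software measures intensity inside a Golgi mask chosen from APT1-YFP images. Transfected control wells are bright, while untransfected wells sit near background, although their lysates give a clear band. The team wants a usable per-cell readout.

Model the intensity as I = B + kNf, where B is background, k is detection efficiency, N is protein abundance and f is the accessible fraction of epitopes.

Blotting denatures the protein, making f large. In fixed cells f may be tiny. Overexpression compensates through N, so bright controls cannot establish endogenous sensitivity. Longer exposure raises B too. The useful variable is therefore f, which calls for denaturation.

After fixing and quenching, replace Triton with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0. Using heat-tolerant plates, hold the submerged cells at 95°C for 5 minutes. Cool, wash at least three times in PBS, block overnight in 0.5% BSA and stain.

Knockout sets N to zero, so the specific signal is I(parental) − I(knockout). Measure that difference and cell retention under both treatments, because masking is an inference and outcomes vary between laboratories.

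Finally, the mask must cover the protein. Fluorescent tagging appears to redirect APT1, whose endogenous signal is mainly mitochondrial. Segment on TOM20 after confirming that it survives heating.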